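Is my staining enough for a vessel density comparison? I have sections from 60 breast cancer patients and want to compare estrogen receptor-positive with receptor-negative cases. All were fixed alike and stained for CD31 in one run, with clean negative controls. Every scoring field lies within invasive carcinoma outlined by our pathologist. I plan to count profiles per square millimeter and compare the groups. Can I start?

Yes, go ahead with CD31. It can mislead in breast tissue when normal lobules form part of the comparison. Most capillaries there may stain for CD36 yet lack detectable CD31 or von Willebrand factor, making the normal count too low. Vessels around in situ lesions can share that pattern. Such comparisons call for counting validated vessels that carry either CD36 or CD31.

Your fields are all inside invasive carcinoma, where vessels are CD31-positive and mostly without CD36. Neither group includes the capillary bed that causes the trouble.

Choose fields by the same rule in every case, keep one threshold, and score blind to receptor status. Count each distinct vascular profile once, leaving out stained plasma cells and other nonvascular cells. Divide by the area examined, and compare the groups using one value per patient.

These marker patterns have not been consistent across laboratories, so during routine slide review, check that obvious small vessels containing red cells are stained. Then report your result as intratumoral CD31 microvessel density.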